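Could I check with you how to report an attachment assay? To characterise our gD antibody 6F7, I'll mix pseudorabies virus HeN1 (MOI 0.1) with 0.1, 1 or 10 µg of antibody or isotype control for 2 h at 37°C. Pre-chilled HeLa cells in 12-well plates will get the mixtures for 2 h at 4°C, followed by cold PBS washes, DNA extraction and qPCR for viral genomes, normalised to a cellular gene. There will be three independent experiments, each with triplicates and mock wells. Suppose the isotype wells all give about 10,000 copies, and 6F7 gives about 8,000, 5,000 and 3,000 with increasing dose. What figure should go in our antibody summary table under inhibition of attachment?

Let's put the arithmetic up first. Against 10,000 copies, we have reductions of 20%, 50% and 70%. Now we ask what else each step could do to those numbers.

Two hours at 37°C may cost some virus through decay or sticking to the tube, but the isotype mixture gets the same treatment and protein load. Chilling largely prevents entry and replication, and the cellular gene corrects for cells lost during washing.

Cold PBS could leave virus stuck non-specifically to cells or plastic, and qPCR would count it. It also leaves virus held on heparan sulphate through gC, though that is real attachment. A shared background would make us underestimate inhibition: subtracting an illustrative 1,000 copies turns 70% into 78%. But that background cannot exceed the 3,000 copies remaining, so it clearly isn't hiding the effect.

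Could the antibody also cross-link virions, or obstruct neighbouring gC? It could, which limits what we say about mechanism. However, those would still be ways in which 6F7 reduces the virus bound to cells, and our column doesn't claim blockade of a particular receptor.

So we enter about 70% inhibition at 10 µg, the highest dose tested, relative to matched isotype, with the spread across the three experiments. Alongside it we give 20% at 0.1 µg and 50% at 1 µg, converting doses to µg/ml. A footnote should specify cell-associated HeN1 genomes by qPCR on HeLa cells, at MOI 0.1 and 4°C.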